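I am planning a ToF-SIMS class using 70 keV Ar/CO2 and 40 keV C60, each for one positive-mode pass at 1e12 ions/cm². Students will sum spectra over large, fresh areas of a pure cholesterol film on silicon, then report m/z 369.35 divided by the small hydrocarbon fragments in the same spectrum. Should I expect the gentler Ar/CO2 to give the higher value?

You are expecting a milder treatment to produce a bigger number, which is sometimes unsafe. Sparing molecules does little for a count if few are lifted off to begin with. In dried brain, C60 actually gives more m/z 369 than Ar/CO2, probably by ejecting more material. Either can nearly lose grey matter, which is why people imaging it should start with water clusters and confirm on spare tissue.

For that reversal to arise, though, the reported number must depend on the total quantity of ions produced. Yours is a ratio within one spectrum. Ejecting more raises numerator and denominator together, leaving a measure of breakage, and Ar/CO2 does break cholesterol less.

So yes, expect the higher value from Ar/CO2. Run the class as planned, with the same fragment peaks in the denominator for both beams.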